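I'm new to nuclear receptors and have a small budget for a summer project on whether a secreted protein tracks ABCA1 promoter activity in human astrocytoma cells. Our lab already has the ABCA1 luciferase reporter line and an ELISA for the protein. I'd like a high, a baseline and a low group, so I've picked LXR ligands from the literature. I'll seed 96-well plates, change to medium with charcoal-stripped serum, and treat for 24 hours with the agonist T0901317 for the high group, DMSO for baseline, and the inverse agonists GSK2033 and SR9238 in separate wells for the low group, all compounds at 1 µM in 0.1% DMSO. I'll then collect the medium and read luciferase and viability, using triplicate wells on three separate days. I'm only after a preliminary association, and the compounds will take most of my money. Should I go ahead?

Your doses are sensible. All three compounds act on LXR at roughly tens to a couple of hundred nanomolar, so 1 µM should give most of their effect, and 0.1% DMSO is usually well tolerated. A day is long enough for luciferase to rise or fall and for many secreted proteins to accumulate. Even a milligram of each compound will cover this experiment many times over, so the smallest packs will do.

The low group is the least certain. Stripped serum removes some of the sterols that activate LXR, so baseline may already be low. However, inverse agonists actively recruit repressors, and the cells still make their own sterols, so I would expect some decrease, probably smaller than the agonist's increase. Even a flat low group would leave you a useful high versus baseline comparison. T0901317 and GSK2033 can also affect other nuclear receptors, which would matter for a claim about mechanism. For a preliminary association, your two inverse agonists and viability readout are reasonable protection.

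Detection is the closer call. Around 20,000 cells in 100 µL must each release about half a femtogram to reach 100 pg/mL, a typical working level for an ELISA. An abundant secreted protein will clear that easily, whereas a scarce cytokine might not, and I can't tell which yours resembles. Capacity is fine, because four conditions in triplicate on three days make 36 samples, although your independent replicates are the three days.

Go ahead with the design as it stands, provided it passes a cheap check before you order. Grow a few wells for 24 hours in the stripped-serum medium with DMSO, and run the supernatant beside cell-free medium on your existing ELISA. If the signal is clearly above that blank and at least three times the lowest standard, you have room to see a decrease and can buy the compounds.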